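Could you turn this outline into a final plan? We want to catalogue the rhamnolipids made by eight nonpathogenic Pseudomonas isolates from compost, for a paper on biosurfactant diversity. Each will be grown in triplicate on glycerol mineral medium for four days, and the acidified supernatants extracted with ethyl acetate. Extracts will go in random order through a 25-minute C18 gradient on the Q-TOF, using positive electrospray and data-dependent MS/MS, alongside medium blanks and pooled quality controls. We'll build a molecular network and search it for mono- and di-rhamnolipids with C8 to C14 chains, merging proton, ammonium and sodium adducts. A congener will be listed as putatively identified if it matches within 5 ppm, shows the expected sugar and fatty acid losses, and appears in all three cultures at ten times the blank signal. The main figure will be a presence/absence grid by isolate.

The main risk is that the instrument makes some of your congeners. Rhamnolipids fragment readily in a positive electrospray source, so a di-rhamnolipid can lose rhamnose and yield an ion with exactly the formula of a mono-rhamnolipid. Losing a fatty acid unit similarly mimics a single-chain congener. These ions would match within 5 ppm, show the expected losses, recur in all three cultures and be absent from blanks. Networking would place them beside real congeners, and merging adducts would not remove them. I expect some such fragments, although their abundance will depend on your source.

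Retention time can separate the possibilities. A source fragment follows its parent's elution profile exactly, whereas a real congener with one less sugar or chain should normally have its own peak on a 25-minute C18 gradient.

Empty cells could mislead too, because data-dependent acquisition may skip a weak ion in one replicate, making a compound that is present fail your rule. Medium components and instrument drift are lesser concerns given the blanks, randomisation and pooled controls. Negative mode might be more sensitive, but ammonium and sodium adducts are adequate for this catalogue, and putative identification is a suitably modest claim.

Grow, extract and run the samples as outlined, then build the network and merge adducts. When two ions share a peak, what tells us which one came off the column? Coelution links them but gives no direction. Fragmentation is the familiar explanation, yet a small amount of experimental evidence points to the reverse, which could not be predicted from your outline. Mono-rhamnolipids can give weak di-rhamnolipid ions, probably by picking up released rhamnose in the source. These can pass all your criteria, so favouring the heavier ion could list an artifact and delete the real product.

Overlay the chromatograms of each pair with matching chains, and count both only when each has its own peak, with the di-rhamnolipid normally earlier. Where a weak heavier ion exactly tracks a dominant mono-rhamnolipid, provisionally list the mono form and flag its partner. Inject mono- and di-rhamnolipid standards at similar concentrations to check retention and see whether the pure mono form generates that ion. Then fill the grid from aligned MS1 peaks of accepted congeners, so that skipped MS/MS scans do not become absences.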